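Have you ever wondered what your filters throw away? Microbiologists who sort gut bacteria with a sugar-binding protein often discard species undetected before sorting. Yet sorting can lift rare binders into view, so real ones are lost.

Likewise, protein analysts commonly search only for digestion fragments with at most two uncut sites. After a brief, hot digestion, many fragments have more and are never considered. Both rules demand something that a whole class of true cases lacks. Keep that in mind as we turn to your project.

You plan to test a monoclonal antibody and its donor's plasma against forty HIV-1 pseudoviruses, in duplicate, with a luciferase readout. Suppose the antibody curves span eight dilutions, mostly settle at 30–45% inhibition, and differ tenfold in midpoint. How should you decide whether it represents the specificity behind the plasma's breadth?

You too must define a positive, and a definition drawn from strong responses will erase partial ones. The customary IC50 requires 50% inhibition, so your curves would join the rare bacteria and long fragments among the rejects. You would underestimate breadth and go hunting for another specificity. More antibody won't lift a plateau.

An antibody can share the plasma's specificity without reaching halfway on most viruses. Fit each plateau freely, and use IC20, the concentration giving 20% absolute inhibition, across the panel. That threshold rests on limited evidence, so check that an irrelevant antibody yields no IC20 values and that weak neutralizers don't become broad. Then compare with the plasma's half-inhibitory dilution, ID50, tying resistant viruses at the least potent rank. A shared specificity should give overlapping sensitive viruses and a strong negative Spearman correlation.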